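Dear student,

Seeing a mouse pup fail to approach its anaesthetised mother, you might hastily diagnose weak attachment. On entirely clean bedding, however, most young pups may simply freeze, probably because the place is unfamiliar. With some home bedding mixed in, they can show what they are able to do.

Grey mould invites a similar mistake. Mutants poor at neutralising reactive oxygen infect detached tomato leaves nearly normally, yet struggle on attached leaves of other plants, possibly because these defend themselves harder. Each negative describes a test with something left out.

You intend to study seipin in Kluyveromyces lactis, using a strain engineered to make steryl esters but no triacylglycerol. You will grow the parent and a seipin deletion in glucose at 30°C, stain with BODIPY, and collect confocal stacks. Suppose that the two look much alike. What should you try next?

Before hunting for a backup gene, ask whether the assay gave the missing function any occasion to matter. Your culture may be the clean cage or the yielding leaf, and you could wrongly decide that this species packages steryl esters without seipin's help. What it lacks is probably workload, rather than a signal such as the pups need.

In Saccharomyces cerevisiae making only steryl esters, droplets at 30°C are few and small, and seipin loss looks mild. A day at 37°C increases both the esters and the droplets, and the mutant develops conspicuous tiny and supersized ones. Whether your species responds that way is only a suspicion, and it may tolerate heat differently.

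So grow both strains for 24 hours at 30°C and 37°C, confirming that they reach stationary phase alive. Take the equivalent S. cerevisiae pair along as a control. Count droplets in at least 100 cells, including empty ones, and compare size distributions. If your parent gains no droplets when warmed, treat another negative as inconclusive.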